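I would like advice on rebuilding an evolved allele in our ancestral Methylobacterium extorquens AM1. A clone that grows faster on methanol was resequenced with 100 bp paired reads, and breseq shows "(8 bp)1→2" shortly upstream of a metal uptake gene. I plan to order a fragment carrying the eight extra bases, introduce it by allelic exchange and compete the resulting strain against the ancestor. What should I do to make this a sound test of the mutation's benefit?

Establish the allele's real size before ordering anything. AM1 carries active insertion sequences, and eight bases is a plausible length for the target that one duplicates on arrival. Sometimes breseq reports that repeat alone, although a whole element lies between its copies. Your fragment would then recreate an allele that never evolved, and a neutral competition result could lead you to dismiss a useful mutation.

Start with the clipped reads and their mates, looking for each flank running into a different end of an element. Next, amplify the region from the evolved clone and the ancestor with unique outside primers, giving the polymerase time to copy several kilobases. A band around 0.5–2 kb larger supports an insertion. Sanger-sequence both ends to learn the element's identity and orientation, which the table cannot tell you.

If an element is present, build your exchange construct from the evolved clone's amplicon, keeping the element and both repeats. Its length should equal the ancestral fragment plus the element plus 8 bp. If sequencing instead shows two adjacent copies between the normal flanks, your original design is right.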